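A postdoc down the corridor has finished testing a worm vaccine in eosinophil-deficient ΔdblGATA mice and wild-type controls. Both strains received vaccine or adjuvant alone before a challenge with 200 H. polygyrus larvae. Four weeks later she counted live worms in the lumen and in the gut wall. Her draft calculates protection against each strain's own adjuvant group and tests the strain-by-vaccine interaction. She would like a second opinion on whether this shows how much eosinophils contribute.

A hurried count of the lumen alone could have overstated protection, since vaccinated mice without eosinophils can retain live worms in the wall. She searched both sites, so that is covered.

The other thing to consider is whether her deficient controls make a sound denominator. They may not when the defect involves monocytes or macrophages, as with CCR2 deletion or clodronate. Those animals can suffer fatal gut haemorrhage around larval emergence, a week or so after challenge, leaving no controls or a biased few. The remedy then is to track survival, take earlier samples and rest the conclusion on the two vaccinated groups.

Her strain's deficiency is in eosinophils, and their loss has not been linked to such deaths. Substituting wild-type controls would only discard useful information about how her strain carries worms without vaccination.

She should proceed with the draft, keeping protection as 1 − (vaccinated mean / same-strain control mean) and retaining the interaction test. Group sizes, confidence intervals and the counts from both sites should appear as usual.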